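A hasty reader sees a protein fail after its phosphorylation sites are changed to alanine, and decides that phosphorylation is essential. But those changes can also weaken a partner's grip on neighbouring motifs, probably because it contacts the same residues. Sparing the whole binding region gives a cleaner test. Whatever is removed may have been serving two purposes.

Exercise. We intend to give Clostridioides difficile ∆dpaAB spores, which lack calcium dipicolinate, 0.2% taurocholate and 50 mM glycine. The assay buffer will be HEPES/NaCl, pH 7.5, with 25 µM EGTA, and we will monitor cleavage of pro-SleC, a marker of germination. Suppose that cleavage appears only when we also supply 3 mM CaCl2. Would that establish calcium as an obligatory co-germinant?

Solution. The design takes a component away entirely and then restores it in abundance. All its functions disappear and return together, so even a convincing rescue cannot say which was needed. Calcium corresponds to the altered residues, its signal to phosphorylation, and its background role to partner binding. We would wrongly declare the signal obligatory.

The particular fact to know is that just 2–10 µM EGTA inhibits these spores. They appear to need trace calcium, probably as a cofactor, far below co-germinant concentrations. Omit EGTA from the assay buffer, and compare no added calcium with 3 mM. Cleavage in the former shows that the signal is dispensable.

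Then examine depletion on its own. Titrate EGTA from zero to 50 µM, and choose the lowest dose that largely blocks germination, often about 5 µM. Add back only equimolar CaCl2, and include that amount without EGTA. Even partial rescue supports a trace requirement, provided that the calcium alone does not stimulate.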